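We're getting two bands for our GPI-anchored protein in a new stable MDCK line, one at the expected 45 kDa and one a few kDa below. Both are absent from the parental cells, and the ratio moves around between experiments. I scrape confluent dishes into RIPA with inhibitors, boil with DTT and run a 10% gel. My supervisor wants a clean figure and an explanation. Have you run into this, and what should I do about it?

This is a common pattern with overexpressed GPI-anchored proteins. My best bet is that the upper band is the mature surface protein and the lower one is an ER precursor with immature glycans. Their ratio can shift with expression level and time at confluence.

I would run untreated, Endo H treated and PNGase F treated lysate side by side, and separately biotinylate the cell surface. Label on filters from both sides, because tight junctions restrict access.

- If only the lower band is Endo H sensitive and only the upper is biotinylated, you have a precursor. Treating with 50 µg/mL cycloheximide for 2 to 4 hours should deplete it, unless it is stuck in the ER. A lower expressing clone often reduces it.
- If both resist Endo H but merge after PNGase F, they are mature glycoforms, and both belong in the figure.
- If the gap survives PNGase F, consider proteolytic clipping or O-glycosylation. Lyse a dish directly in hot SDS to test for clipping during preparation, and compare antibodies against different regions if you have them. If both bands persist, try sialidase plus O-glycosidase.
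- If the lower band remains unexplained, check for failed anchor addition using PI-PLC and Triton X-114 partitioning. Anchored protein usually moves into the aqueous phase after digestion.

Your extraction may also be moving the ratio. Mature GPI-anchored proteins can resist cold detergent, so a variable amount may end up in the discarded pellet. Blot that pellet once, and if you find the upper band there, switch to 1% SDS lysis or add 60 mM octyl glucoside.

For the figure, fix the seeding density and harvest day, and use a 12% gel for better separation. Show parental cells, total lysate, both digests and the surface fraction, with both bands labeled. If it is a precursor, the surface lane will give your supervisor a clean single band, and the digests will supply the explanation.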